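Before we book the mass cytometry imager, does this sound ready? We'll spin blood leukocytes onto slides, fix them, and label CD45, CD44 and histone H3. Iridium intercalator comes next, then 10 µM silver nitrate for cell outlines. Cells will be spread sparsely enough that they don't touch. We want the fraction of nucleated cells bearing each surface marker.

Merged neighbours are the usual headache, but your sparse spreading deals with that. What remains untested is the stacking of two stains. Reagents that a detector never confuses can still form a common deposit and create objects in both images.

An object with iridium but no antibody would enter your analysis as a marker-negative cell, lowering the positive fractions.

I would change the plan first. In paraffin sections of fixed cells, silver nitrate after iridium intercalator can make flakes containing both metals at your concentration. The reason is unknown, and your slides may or may not behave alike. Skip silver, and outline cells with the scaled, averaged CD45 and CD44 channels, retaining any H3-positive nuclei that lack both. To keep silver, you would need spare slides with iridium only, silver only and both, water-washed before silver. The doubly stained slide should show no flakes and an unchanged nuclear pattern.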